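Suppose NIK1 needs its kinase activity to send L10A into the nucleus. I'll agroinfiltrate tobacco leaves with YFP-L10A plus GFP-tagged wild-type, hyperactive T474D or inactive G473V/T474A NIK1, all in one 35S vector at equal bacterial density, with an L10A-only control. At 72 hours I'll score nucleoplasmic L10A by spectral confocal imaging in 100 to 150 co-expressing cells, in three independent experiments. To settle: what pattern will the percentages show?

If relocation depends on kinase activity, the fraction of cells with nucleoplasmic L10A should follow the activity of the NIK1 supplied. L10A alone sets the baseline, with mostly cytoplasmic signal. Any nucleolar signal from ribosome assembly won't count towards the nucleoplasmic score.

Wild-type NIK1 should raise that fraction, since a receptor kinase overexpressed from 35S generally has some activity without an added stimulus. T474D mimics activation-loop phosphorylation and depends less on being switched on, so it should raise the fraction further. G473V/T474A cannot drive the phosphorylation and should add nothing.

Could GFP be mistaken for YFP, given their overlapping emission? It would have to survive spectral unmixing and appear in the nucleoplasm in a way that differed between variants. NIK1 is a membrane protein, all three variants carry the same tag, and spectral imaging can separate these fluorophores, so this should not alter the ranking. The shared vector and bacterial density, with scoring restricted to co-expressing cells, keep the comparison fair.

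With 100 to 150 cells, sampling error is roughly four to five percentage points per estimate, so three experiments should resolve substantial differences, although the absolute percentages can't be predicted.

The expected pattern is that T474D gives the highest percentage, wild type is intermediate and clearly above baseline, and G473V/T474A is low, at about the level of L10A alone.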